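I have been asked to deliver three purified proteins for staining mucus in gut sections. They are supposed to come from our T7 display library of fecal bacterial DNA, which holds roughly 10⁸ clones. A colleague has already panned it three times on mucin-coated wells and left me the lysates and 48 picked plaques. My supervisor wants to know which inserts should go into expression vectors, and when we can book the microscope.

Before ordering primers, I need to ask whether those plaques are likely to hold any binders. Glycan panning may give only 10- to 15-fold net enrichment per round, even with multivalent display and sugar elution. A clone starting at 10⁻⁸ would now be near one in 30,000 at the higher rate. My chance of having picked it is 1−(1−f)^48, where f is its fraction, or under 0.2%. I could spend weeks purifying background.

The rounds required are log(target odds / starting odds) / log(E), with odds f/(1−f) and enrichment E. Reaching 10% takes six or seven, so I will continue from the last lysate to round eight, eluting with competing sugar and saving every pool. That range for E rests on little evidence, so alongside I will dilute a known binder into insertless phage and follow it by plaque PCR.

Inserts whose sizes recur, and whose sequences match, go into expression vectors. Only a handful may survive, and some may not bind. The microscope can wait until I have checked the purified proteins on a glycan array.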